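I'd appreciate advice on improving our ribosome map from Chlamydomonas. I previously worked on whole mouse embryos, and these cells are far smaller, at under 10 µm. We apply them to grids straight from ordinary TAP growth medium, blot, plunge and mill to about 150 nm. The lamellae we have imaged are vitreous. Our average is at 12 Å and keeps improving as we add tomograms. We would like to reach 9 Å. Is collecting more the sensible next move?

Yes, collect more. Moving to smaller cells calls for a change of freezing solution when a cryoprotectant dose has been inherited from a larger specimen, because the excess costs contrast. Your algae are frozen directly from growth medium, so there is no added cryoprotectant to reduce. Keep your preparation as it is.

To size the collection, refine random subsets of your particles, using independent half-sets to measure the resolution of each. Plot 1/d² against ln N, where d is resolution in ångströms and N is particle count. Fit the linear region, whose slope is 2/B. The total you need is approximately your present count multiplied by exp[(B/2)(1/81 − 1/144)].

Subtract the particles already in hand and divide by your usable ribosomes per tomogram. Book enough time for that many tomograms, with a margin for broken lamellae. Continue your routine checks of ice, thickness and tilt-series alignment. Update the plot partway through, since the estimate assumes that new data will be as good as the old and that the trend continues.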